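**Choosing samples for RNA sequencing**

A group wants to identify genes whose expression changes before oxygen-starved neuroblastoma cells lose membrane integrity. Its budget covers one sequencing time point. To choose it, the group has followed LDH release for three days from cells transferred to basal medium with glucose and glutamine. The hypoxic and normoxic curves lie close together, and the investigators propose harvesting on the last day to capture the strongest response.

A profile of impending injury requires cells that are going to be injured. These cultures lack serum, whose withdrawal can make neuroblastoma cells largely resistant to hypoxia when glucose remains. Reduced ATP expenditure on protein synthesis is the probable cause. Sequencing them could therefore describe successful adaptation, which would be mislabelled as a death programme.

The time course should first be repeated in complete medium with 10% fetal calf serum, deoxygenated for about 15 hours and applied to unstarved cells. Serum-free arms and matched normoxic controls belong at 24, 48 and 72 hours. They are essential because the evidence derives from a single line and laboratories differ; serum restriction aggravates hypoxic death in some tumours' non-neuronal cell lines.

Release is calculated as 100 × (sample − blank)/(maximum − blank), using cell-free medium and condition-specific Triton lysates. Protection by 5 µg/mL cycloheximide supports a role for translation. RNA is then collected under conditions that go on to cause damage, before LDH rises. Measuring ATP per unit protein at about 12 hours helps place that harvest.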